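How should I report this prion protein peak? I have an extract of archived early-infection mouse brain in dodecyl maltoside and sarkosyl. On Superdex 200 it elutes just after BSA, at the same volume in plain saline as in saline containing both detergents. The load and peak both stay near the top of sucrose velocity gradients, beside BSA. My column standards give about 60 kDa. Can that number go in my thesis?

Your peak stays put when the running buffer contains detergent, and sedimentation agrees. Use your ordinary fit of log mass against elution volume and report "apparent mass about 60 kDa, including any bound detergent", with source, stage and standards.

Trouble arises when large prions, typical of protease-resistant late-disease material, apparently adsorb in detergent-free buffer and emerge with micelles, which can dominate light scattering too. Your sample shows no such behavior, and small oligomers can predominate early or after amplification. Experience differs between labs, so recheck each new preparation by sedimentation.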